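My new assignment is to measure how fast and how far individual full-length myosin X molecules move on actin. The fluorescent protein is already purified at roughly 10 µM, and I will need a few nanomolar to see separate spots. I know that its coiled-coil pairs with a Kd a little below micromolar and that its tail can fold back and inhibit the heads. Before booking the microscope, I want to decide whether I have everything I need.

A run appears whenever an active two-headed molecule lands on actin and keeps stepping. Monomers and folded molecules contribute no runs, but I only need a small share of the population to walk.

My first instinct is to work out the equilibrium at imaging concentration, get about 2% dimer, and start cloning. Yet these molecules come from a tube where over 80% are paired. That excess decays as exp(−k_off·t), so I could begin with around forty times the predicted number. Affinity alone does not tell me how quickly they separate, and I should not cancel an experiment over a guessed rate.

I will use the native protein with no cargo or lipid. It stays concentrated until the slide is ready, then goes to several nanomolar and straight into the chamber. The next slide gets a new dilution.

The dimer lifetime has not been established, so I will follow runs per actin length per minute in unbleached fields as the sample ages. If a dilution left on the bench gives fewer runs, that will support the idea that stock dimers survive loading.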